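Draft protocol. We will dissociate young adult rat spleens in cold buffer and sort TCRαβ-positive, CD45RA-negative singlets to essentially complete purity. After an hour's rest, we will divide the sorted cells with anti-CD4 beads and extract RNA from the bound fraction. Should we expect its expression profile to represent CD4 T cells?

Comments. The beads assign identity by one antigen, which misleads whenever another population in the sample shares it. In sex-reversing mouse gonads, for example, a neighbouring cell type satisfies the staining rule for granulosa cells and inflates their number.

Whole rat spleen would pose that problem. Most of its marginal zone B cells, unlike those of mice, carry CD4, nearly half at T-cell levels, and should bind these beads. But they must be present to bind, and your sort has already excluded them. Expect a CD4 T-cell profile.

1. Sort and rest the cells as drafted.
2. Add anti-CD4 beads at the usual dose.
3. Extract RNA from the bound fraction without further purification.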